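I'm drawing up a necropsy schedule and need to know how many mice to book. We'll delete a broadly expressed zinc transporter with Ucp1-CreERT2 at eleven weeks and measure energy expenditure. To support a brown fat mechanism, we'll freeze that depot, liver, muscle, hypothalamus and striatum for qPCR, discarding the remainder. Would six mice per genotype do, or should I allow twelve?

Before counting animals, look at how that list limits what any number of them can tell you. You are letting one marker stand for one population, and if it has other owners, replication only makes a misattribution more precise. Chromatin researchers face this when tracking the HUSH silencing complex through its subunit MPP8, which also binds DNA with other partners. Replicates cannot reveal whose signal it is.

Here, deletion in discarded tissue would be credited to brown fat. Your driver can recombine in a small fraction of choroid plexus cells with all four comparison tissues unchanged, though no metabolic consequence is established. Even including those cells in a bulk sample may fail, since losing 2% of a transcript shifts qPCR by only 0.03 cycles.

Size the cohort for energy expenditure, and schedule a Rosa26-tdTomato cross ahead of it, matching age, tamoxifen and housing temperature. Survey organs broadly, keeping the plexus intact, and only then finalise the necropsy list. Allow time to collect each fluorescent site separately for recombined-allele PCR, and name the choroid plexus when you report specificity.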